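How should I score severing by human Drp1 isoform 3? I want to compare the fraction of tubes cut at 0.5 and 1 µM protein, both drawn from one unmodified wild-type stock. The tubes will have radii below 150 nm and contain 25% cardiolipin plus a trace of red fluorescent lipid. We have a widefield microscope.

Best answer: Fluorescence assays of Drp1 often involve a tagged fraction whose defects are covered up by untagged protein. Alexa 488 maleimide or GFP can impair it, so tubes get cut while the protein signal misses working scaffolds. Reports are mixed, so people using such probes should check them alone for binding and lipid-stimulated GTPase activity.

That problem requires two populations of protein, one of them altered. You have a single unmodified stock, and your light comes from the membrane, so there is no damaged Drp1 probe to hide.

Use the ordinary method. Image the lipid before and after adding Drp1 with 1 mM GTP, count tubes that acquire breaks, and compare the fractions at matched times and radii.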